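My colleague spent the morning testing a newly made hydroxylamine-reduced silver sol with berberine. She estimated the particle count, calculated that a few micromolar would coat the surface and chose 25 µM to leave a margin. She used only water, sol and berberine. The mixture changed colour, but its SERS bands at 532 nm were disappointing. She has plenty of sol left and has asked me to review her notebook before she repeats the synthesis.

Most people would add more berberine or make new silver. Here the first thing to try is much less berberine in an unused portion of the same sol.

With no salt present, berberine determines how the particles cluster, and this outweighs the number of molecules available to scatter. Expect nothing at 0.1 µM, a sharp maximum around 1 µM and a plateau several times lower at 10-100 µM. Her dose lies on that plateau. Too little probably leaves the particles unneutralised, while too much may reverse their charge, but this explanation is unproven.

Neither of her reassurances holds. The coverage formula, c = Nπd²/a, uses molar particle concentration N, diameter d and molecular footprint a. Reasonable choices of N yield roughly 0.2-5 µM for a typical sol of this kind, spanning the entire peak. The colour change shows only that some aggregation occurred, which also happens with too much berberine.

I recommend the following repeat.

1. Make a 20 µM stock, mix 100 µL into 1.9 mL of sol and acquire the spectrum straight away.
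2. Prepare separate mixtures at 0.1, 10 and 100 µM, keeping the sol fraction and the delay before measurement constant.
3. Compare the integrated 1242-1308 cm⁻¹ band, then test closer doses around the winner. Allow for 5-10% scatter between repeats.
4. Record extinction for each mixture and find where the band near 700 nm is strongest. This should accompany the best SERS signal.
5. Normalise several Raman bands and check that they rise and fall together, which would argue against a change in molecular orientation.

Switching to 785 nm should improve enhancement, but the concentration curve would keep its shape. Because the 1 µM figure rests on widely spaced concentrations and one recipe, her own scan should decide. She should consider a new synthesis only if the whole range is poor.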